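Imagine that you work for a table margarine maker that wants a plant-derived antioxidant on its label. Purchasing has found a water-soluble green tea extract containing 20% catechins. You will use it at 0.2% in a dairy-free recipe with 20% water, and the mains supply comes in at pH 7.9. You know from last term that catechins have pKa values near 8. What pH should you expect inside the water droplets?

Expect a little above 4. The catechins suggest 6 or 7, but you are also dissolving the other four fifths of the powder, which may contain acid to keep them stable. Always predict from the whole preparation. Divide the dose by the water fraction, which here gives 10 g/L, then dissolve that much of your own lot in the factory's water and measure it. The measurement matters because my estimate rests on one product, in which added acid is unconfirmed. Another brand, or very alkaline water, may give a much smaller drop.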